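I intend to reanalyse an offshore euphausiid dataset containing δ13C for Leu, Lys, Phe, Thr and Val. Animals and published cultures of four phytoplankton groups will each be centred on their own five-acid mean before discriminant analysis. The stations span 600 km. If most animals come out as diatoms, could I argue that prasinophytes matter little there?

A shifting carbon baseline along the transect need not trouble you, since centring removes any offset common to a sample's amino acids.

You would, however, be excluding an alternative with only part of the information originally used to recognise it. A classifier must choose a label even when the feature distinguishing two candidates is gone, and incidental differences then pick the winner. Your data lack isoleucine, so animals supported by prasinophytes could be called diatoms, and you would dismiss a real source.

Ile is what keeps these two culture groups apart. Lys can be lost with all four groups still distinct, but your combination leaves this pair overlapping, at least in the one library examined. Cross-validate the cultures with Ile and again without it, recentring for each fit, and count how often prasinophytes are called diatoms. If they merge, ask the data's owners for Ile values. Without those, say only that the animals resemble a pooled source of diatoms and prasinophytes.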